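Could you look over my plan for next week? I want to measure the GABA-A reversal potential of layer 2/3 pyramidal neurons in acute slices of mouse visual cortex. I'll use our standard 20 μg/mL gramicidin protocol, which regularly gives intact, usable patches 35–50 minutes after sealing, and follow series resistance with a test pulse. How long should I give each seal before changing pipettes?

Give each seal your full 50 minutes. Early replacement makes sense for these neurons in living mice with fresh, warm 80 μg/mL gramicidin. There, successful patches reach roughly 50 MΩ within 10 minutes, and waiting on those still above 100 MΩ probably wastes time. You are working in slices at a lower concentration, with a protocol that reliably delivers later, so a 10-minute limit would discard good cells. Watch for rupture, which shifts the reversal potential suddenly and lastingly toward 0 mV. Keep your normal wait, and record once series resistance is stable.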